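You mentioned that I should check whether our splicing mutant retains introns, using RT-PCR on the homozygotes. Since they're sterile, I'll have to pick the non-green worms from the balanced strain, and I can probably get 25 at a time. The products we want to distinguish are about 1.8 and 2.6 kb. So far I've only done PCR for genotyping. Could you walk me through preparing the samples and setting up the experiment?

Twenty-five worms should be enough.

1. Pick non-green mutants and stage-matched wild types, ideally three batches each. Wash in M9.
2. Add 250 µl TRIzol, freeze-thaw three times and vortex thoroughly, or bead-mill if carcasses remain. Skip your genotyping proteinase K digestion, which can degrade RNA and cost you these long products. Extract with 50 µl chloroform in a fume hood, then precipitate with isopropanol and glycogen. Wash with 75% ethanol and dissolve in 12 µl RNase-free water.
3. Treat with DNase, then inactivate it.
4. Reverse transcribe half using oligo(dT) and SuperScript IV. Process the rest without enzyme, because genomic DNA mimics intron retention.
5. Amplify 1 µl with primers in flanking exons, using 30 to 35 cycles and three-minute Taq extensions. Include water and genomic DNA controls.
6. Run a 1% gel.

PCR favours the shorter product, so confirm retention with an intron-specific primer.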